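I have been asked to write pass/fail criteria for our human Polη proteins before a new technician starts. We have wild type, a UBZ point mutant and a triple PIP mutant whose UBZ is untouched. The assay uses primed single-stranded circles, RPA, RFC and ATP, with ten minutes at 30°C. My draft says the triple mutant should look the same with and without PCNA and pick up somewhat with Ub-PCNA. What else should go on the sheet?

Rewrite that line, because a correct preparation would fail it twice. The triple mutant should make less product with either clamp than with none. Once RFC places PCNA on the DNA, the primer end seems to become harder to reach, and Polη relies on PIP1 or PIP3 to overcome this. Ubiquitin binding adds stimulation only if some PIP box survives.

Have the technician measure the proportion of primers extended past one chosen length, then calculate clamp/no-clamp for each protein. The sheet should read as follows.

- Wild type exceeds one with PCNA and rises further with Ub-PCNA.
- The UBZ mutant exceeds one but gains nothing extra from ubiquitin.
- The triple mutant stays below one with both.
- Every protein matches its reference preparation without clamp, with enough signal to reveal a drop.

If the triple mutant's lanes match, check loading and exposure. If they rise, suspect a swapped tube or another polymerase. Leaving out RFC tests whether the drop requires loading.

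The mechanism is inferred and no numerical thresholds are established, so obtain yours from repeated runs of verified stocks.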